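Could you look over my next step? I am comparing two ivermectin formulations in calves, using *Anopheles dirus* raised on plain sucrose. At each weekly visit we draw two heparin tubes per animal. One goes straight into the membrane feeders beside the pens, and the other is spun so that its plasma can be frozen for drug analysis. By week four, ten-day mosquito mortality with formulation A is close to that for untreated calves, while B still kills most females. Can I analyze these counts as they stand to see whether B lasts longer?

Yes, you can. When frozen plasma comes up, I check whether the mosquitoes ate it. Plasma meals make a given ivermectin concentration look weaker in *An. dirus*, though stronger in *An. minimus*, and that could shift the apparent end of activity. Your plasma goes only to the chemist. The feeders get fresh whole blood, so your counts already describe the meal you care about.

Your rearing raises no concern either. Vitamins kept up until the fast can make *An. dirus* look more tolerant, and the remedy is to stop them 48 hours after emergence. With plain sucrose, you have nothing to withdraw.

I would finish the work as follows.

1. Keep the remaining feeds consistent. Use females aged 5–7 days, give them only water for 16–20 hours beforehand, and divide each cohort among A, B and untreated calves.
2. Count only engorged females. Hold them on 10% sucrose, renew the cotton daily and score them through day ten.
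3. Calculate mortality for each calf and visit. Express the drug's effect as (M − b) / (1 − b), where M is observed mortality and b is mortality in that week's untreated group.
4. Compare the formulations over time with a binomial mixed model of the raw counts, including treatment, week and their interaction. Allow for repeated sampling of calves and for variation among cups, since mosquitoes sharing an animal's blood are not independent replicates of its treatment.
5. Estimate when each formulation falls below the level of killing you consider useful, and give a confidence interval for the difference.

If that interval supports the pattern you describe, report that B keeps calf blood lethal to your colony for longer. Present the plasma measurements alongside as pharmacokinetic data, labeled as plasma concentrations. You do not need to repeat any feeds or adjust for meal type.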